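Fat kept in a dish is meant to tell us how a hormone acts on tissue. Angiotensin II turns down a fat-handling gene in rat visceral fat collected at midday, yet seems inactive if the donor was fasted, probably because a signalling protein has run low. The dishes are identical. What generalises is that living material responds from the state in which it arrived.

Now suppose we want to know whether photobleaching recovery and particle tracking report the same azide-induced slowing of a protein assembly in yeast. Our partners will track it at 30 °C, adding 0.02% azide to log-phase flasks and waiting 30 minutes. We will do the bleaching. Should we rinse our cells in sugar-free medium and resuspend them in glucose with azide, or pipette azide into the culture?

Look at what precedes the measurement. Rinsing gives only our cells a spell without food, like the fasted rat, and that difference would travel with the instrument.

For tracked messenger RNA particles, we know the direction: direct azide removes about 60% of mobility, and azide after washing about 30%. Stronger acidification inside directly dosed cells probably explains it. For this assembly it's only a suspicion, but we could end up blaming photobleaching for underestimating the slowing.

So pipette into the culture, because delivery is part of the treatment. Match your partners' dose, medium pH and 30-minute wait. If you ever need the rinse, first split one culture between both routes, and compare recovery and cytosolic pH on the same microscope.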